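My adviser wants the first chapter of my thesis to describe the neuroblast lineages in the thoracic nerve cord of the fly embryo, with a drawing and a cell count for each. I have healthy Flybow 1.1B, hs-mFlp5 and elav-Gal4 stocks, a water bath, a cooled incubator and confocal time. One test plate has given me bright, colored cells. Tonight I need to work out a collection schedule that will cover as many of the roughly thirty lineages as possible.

The decision that matters most is when to heat. My instinct was to do it once, very early, and let the neuroectoderm pass its colors to everything. But the cassette apparently recombines only once a neuroblast has delaminated. I would be short of about one lineage in five, including NB4-3 and NB6-4, and extra screening would mostly give me repeats. I need two sets of embryos with one shock apiece.

1. I will let the flies lay for one hour at 25°C per set.
2. I will heat the first set at stages 5–8, around 2.5–3.5 hours after laying, and the second at stage 11, around 6–7 hours. Early lineages must be drawn from the first set, since a late shock misses their older progeny.
3. The sealed agar plates will go into the 37°C bath for 28 minutes. I will tune that until I can tell neighboring clones apart.
4. To curb further switching, the first set will spend 16–18 hours at 14.5°C, then 5.5 hours at 25°C to build fluorescence. The second will get 20 hours cold and 2 hours warm.
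5. I will image living embryos at stages 16–17, placing each clone in the cortex and neuropil against the default GFP.
6. I will name clones by location and axon routes, keeping a running score for each set. If a lineage lags, I will shift the shock toward its delamination before mounting more embryos.

My counts will run low, because a neuroblast has often divided once before it switches. I may never see aCC and pCC in NB1-1 clones or TB in NB1-2. Each drawing should note what is absent relative to dye-labeled references, and any complete count will require DiI labeling of single neuroectodermal cells.

The timing is deduced from which clones appear, so my running score is my check on these windows. I won't promise every lineage, least of all NB5-5.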